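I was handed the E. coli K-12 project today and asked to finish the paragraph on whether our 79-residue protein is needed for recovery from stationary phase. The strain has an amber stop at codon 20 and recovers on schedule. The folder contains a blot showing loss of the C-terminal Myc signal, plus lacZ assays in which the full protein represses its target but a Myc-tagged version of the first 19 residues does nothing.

What catches my eye is that the fragment was only ever tested with Myc attached. That adds ten residues to nineteen, easily enough to spoil a binding surface. Our strain would make the bare peptide, which might repress perfectly well and would be invisible on this blot. I know of little evidence on how common that is, so I need a measurement.

First I'll look for downstream in-frame starts. If there are none, a stop at codon 2 gives me a null with almost the same RNA. Otherwise, I'll eliminate those starts too. Then I'll run lacZ on the null, the untagged amber allele, wild type and empty vector together.

With normalized values, (null − amber)/(null − wild type) tells me how much repression remains, from none at zero to all at one. Moving Myc to the front would just give me another fusion to validate.

I also need recovery curves for the null. If it alone lags, I'll try rescue with the bare peptide. For now, my paragraph will call the requirement unresolved.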